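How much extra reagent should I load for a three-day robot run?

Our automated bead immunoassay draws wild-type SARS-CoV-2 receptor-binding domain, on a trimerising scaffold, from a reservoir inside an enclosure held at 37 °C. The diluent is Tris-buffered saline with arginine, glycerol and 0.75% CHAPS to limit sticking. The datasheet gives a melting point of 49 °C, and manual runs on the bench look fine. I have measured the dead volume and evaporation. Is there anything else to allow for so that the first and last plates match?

The biggest thing to allow for is temperature. Keep the reservoir, and any binding step in this diluent, at about 25 °C.

Your datasheet's figure matches the detergent-free protein. With 0.75% CHAPS, expect the unfolding midpoint to be nearer 37 °C, which removes your entire 12 °C margin. Around half the reagent would unfold on warming, something your cooler bench runs would not reveal. Detergent probably encourages this by binding hydrophobic surfaces exposed on unfolding.

To qualify the run:

1. Ask the supplier which construct and buffer the quoted value describes.

2. Heat the reagent from 20 to 95 °C in a fluorimeter, once in your exact diluent and once with CHAPS omitted, collecting tryptophan spectra.

3. Graph the barycentric mean wavelength. Read the midpoint, Tm, at the steepest part of the first transition, and the onset where the trace departs from baseline.

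4. Set the enclosure below the onset in your diluent, starting 10–12 °C short of Tm. Assuming two states, the fraction unfolded is 1/(1 + exp[(ΔH/R)(1/T − 1/Tm)]), where temperatures are in kelvin and R is 8.314 J/mol/K. Taking ΔH as 300,000 J/mol for illustration, a Tm of 310 K gives about 1% at 298 K.

5. Do a trial hold, withdrawing reagent on days 0, 1, 3 and, to cover overruns, 7. Compare its receptor binding with that of an aliquot from −70 °C, and cool further if it falls early.

6. Interpret those readings alongside the melt. Withdrawn samples may refold before you assay them, and a reservoir can lose activity long before aggregates appear.

Then load your dispensing total plus dead volume and evaporation, remeasured at the new setting.

CHAPS has not been firmly separated from pH and salt as the cause, hence the control in step 2. Experience with other proteins and detergents includes both rises and falls in Tm, so repeat the scan for each new reagent.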